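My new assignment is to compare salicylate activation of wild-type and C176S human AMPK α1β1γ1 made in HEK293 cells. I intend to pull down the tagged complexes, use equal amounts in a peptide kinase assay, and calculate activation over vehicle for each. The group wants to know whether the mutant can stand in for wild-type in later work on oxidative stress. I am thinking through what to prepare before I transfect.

I need to know how much phosphate each complex carries on β1-Ser108, because that phosphate stabilises the pocket salicylate uses. When made in E. coli Rosetta (DE3), wild-type carries a good deal and C176S has none detectable, so the mutant responds poorly to salicylate alone despite being functional. Equal loading would not reveal such a difference.

I cannot assume the same happens in my cells. In mammalian cells, Ser108 autophosphorylation depends on pThr172, so the bacterial behaviour is a reason to check.

I will prepare both complexes side by side and blot for pSer108, pThr172 and total β, including CaMKK2-treated wild-type as a positive control. Mass spectrometry would be useful confirmation, since the substitution could alter antibody binding. Where the levels differ, I will first try CaMKK2 and MgATP on both until the two sites plateau. I will also include A-769662 plus AMP, which activates the untreated bacterial mutant, before calling any weak responder defective.

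My recommendation on the stand-in will rest on salicylate responses measured at matched phosphorylation.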